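A plant virologist who sees paired shells in a geminivirus preparation naturally assumes that they assembled correctly, since the normal particle is two shells fused. But mutants unable to make the joint still produce pairs, probably tethered by DNA. Count them all, and you overestimate assembly.

A grape breeder likewise assumes that each stained dot in a pollen image is a viable grain. Some are merely blobs, probably leaked cytoplasm, and viability comes out too high. Each observer has a counting rule that a second kind of object satisfies.

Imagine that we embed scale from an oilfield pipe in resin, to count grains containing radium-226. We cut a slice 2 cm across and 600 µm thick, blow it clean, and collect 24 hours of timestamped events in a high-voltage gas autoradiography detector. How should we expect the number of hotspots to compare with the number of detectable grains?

Our rule, one spot for one grain, also relies on looks, and lookalikes can only add to the total. For loose pairs and blobs, read surface air pockets. In sections over about 100 µm, these can produce weak hotspots without any decay, probably as accumulated charge is released. So I'd suspect an overcount, although for pipe scale we have to check.

You can't rely on spectra for that, or on sliding the sample across, since pockets slide too. What happens to distinguish them in this detector is their behaviour over time. Plot each spot hour by hour, from the very start. Radium-226 is long-lived, so grains should give a level trace. Pockets tend to rise for four to ten hours and plateau, while dust and electronic spots dwindle. Count the level traces, and set aside any too sparse to read.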